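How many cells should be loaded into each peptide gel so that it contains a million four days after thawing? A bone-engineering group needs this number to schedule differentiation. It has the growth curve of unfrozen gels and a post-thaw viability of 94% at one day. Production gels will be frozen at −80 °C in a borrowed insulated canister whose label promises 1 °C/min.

Being alive at one day does not guarantee subsequent growth, secretion or survival, all of which overly fast cooling may impair. Outside ice formation, heat balance gives

cooling rate ≈ (sample temperature − freezer temperature)/(RC),

where R is thermal resistance and C is heat capacity. Labels fix neither, so cooling times can differ about threefold.

Therefore, log a dummy vial in the loaded canister, adjusting insulation until −10 to −40 °C repeatedly takes about 30 minutes. Then freeze pilot gels and measure Y, live cells at 96 hours per cell loaded. Load 1,000,000/Y cells.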